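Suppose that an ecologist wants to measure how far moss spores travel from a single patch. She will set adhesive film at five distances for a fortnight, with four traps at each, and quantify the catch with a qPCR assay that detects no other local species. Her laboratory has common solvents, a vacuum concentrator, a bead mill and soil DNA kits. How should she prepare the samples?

Stray pollen might seem the chief difficulty, but the assay's specificity disposes of it. The harder problem is that the sample is stuck to something. Each operation used to free and move such a sample is a chance to lose it or carry over an interfering substance, and either lowers the reading.

Here a low reading would empty the distant traps and understate dispersal. Fungal spores give grounds for caution: soaking them off adhesive PCR film with acetone or ethanol and extracting the residue can yield no signal, for undetermined reasons. Beating the film recovers about as much DNA as pipetting the spores directly. Moss may behave likewise, but needs its own test.

She should therefore start by milling the film itself, choosing one whose adhesive survives, such as Microseal 'B'. A loosely folded 3 × 1 cm piece goes into 800 µL of lysis buffer for two sets of three 45-second cycles at 4.5 m/s, with ice after each set. Before fieldwork, she should dry tenfold moss spore dilutions onto film and compare them with identical film-free aliquots, proceeding if the copy ratio is near one.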